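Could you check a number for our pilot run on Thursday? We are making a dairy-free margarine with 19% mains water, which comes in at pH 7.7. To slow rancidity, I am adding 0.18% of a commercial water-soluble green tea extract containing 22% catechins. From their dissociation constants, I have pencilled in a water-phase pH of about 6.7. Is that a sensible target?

Plan for roughly pH 4 to 4.5 instead. Your calculation leaves out 78% of the powder, and suppliers have reason to put acid in it because catechins keep best near or below pH 4. A few percent of food acid could exhaust your water's bicarbonate.

Not every brand will behave this way, so check the specification for acidulants and test the complete product before Thursday. Dividing 0.18% by 0.19 gives about 9.5 g/L. Stir 0.95 g into 100 mL of your mains water, read the pH and base your target on that.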